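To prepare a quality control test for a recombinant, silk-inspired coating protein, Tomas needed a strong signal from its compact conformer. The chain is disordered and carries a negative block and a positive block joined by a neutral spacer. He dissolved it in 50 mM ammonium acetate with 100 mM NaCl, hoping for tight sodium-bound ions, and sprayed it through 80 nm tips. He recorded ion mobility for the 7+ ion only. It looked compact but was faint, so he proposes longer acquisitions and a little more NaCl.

More NaCl is likely to weaken the very signal Tomas wants. Attraction between the two blocks can hold this chain compact, and salt screens it. The opened chains take up more charge during spraying and leave the 7+ peak. The few that remain can still look compact, so his measurement would miss the loss. Sodium adducts do little to reverse an expansion that has already happened in solution.

The main correction is to lower the total ionic strength. After confirming the block pattern on a charge map, he should calculate I = ½Σcᵢzᵢ², where c is each ion's concentration and z its charge. Ammonium acetate counts, so his mixture comes to 150 mM. He should exchange into about 20 mM ammonium acetate without NaCl, if solubility permits. Any switch to Tris or phosphate needs its own comparison, since buffer identity has effects that this formula cannot rank.

Next he should measure the old and new solutions in replicate, using the same tip size and gentle source settings, and collect mobility across the whole charge envelope. Each state's collision cross section distribution is scaled to unit area and multiplied by its fraction of the total intensity. Summing these gives an overall distribution from which to take the mean and the compact fraction. He can then base the test on an intense, low-charge ion with a compact measured mobility.

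Support for this approach comes from just one disordered protein, and like-charge repulsion or specific metal binding could reverse the trend. He should therefore check that cross sections change little with adduct count and that a folded protein of similar mass does not expand with salt. Slower diffusion by NMR in the salty solution would give independent support. The finished test will track relative populations of kinetically trapped ions and should not be presented as giving exact solution structures.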